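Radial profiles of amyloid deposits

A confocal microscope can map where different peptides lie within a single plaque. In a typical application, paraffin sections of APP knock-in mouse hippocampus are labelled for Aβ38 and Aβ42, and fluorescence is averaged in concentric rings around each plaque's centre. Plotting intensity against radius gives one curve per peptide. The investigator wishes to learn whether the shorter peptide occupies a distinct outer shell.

The shape of these curves depends on a choice made at dissection. Routine paraformaldehyde fixation, followed by formic acid retrieval, can produce an Aβ38 haze around an Aβ42 core or leave Aβ38 undetectable. Optical sectioning cannot correct a change in the specimen itself. Nor does success with human tissue validate the preparation. Rapidly formed mouse plaques may be less securely fixed, although this explanation is unproven.

Brains intended for profiling should be perfused with saline and immersed at once for one day in Bouin's or Davidson's fluid, either of which yields solid plaques. Davidson's consists of 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3, and has been tested only in the NL-G-F line. Dewaxed sections of about 6 µm then receive four minutes in 98% formic acid.

Because the evidence is qualitative, no correction factor exists. Instead, a few opposite hemispheres are fixed in paraformaldehyde and profiled with unchanged laser and detector settings. A shell confined to those hemispheres should be treated as a probable preparation artefact.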